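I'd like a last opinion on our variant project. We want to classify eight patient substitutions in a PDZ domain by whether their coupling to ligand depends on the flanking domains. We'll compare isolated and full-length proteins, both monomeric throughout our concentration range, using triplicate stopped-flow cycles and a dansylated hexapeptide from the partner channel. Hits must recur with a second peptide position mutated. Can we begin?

Most people would ask about self-association of the full-length protein, but yours is monomeric where you will measure it. What catches my eye is that discovery and confirmation share one cut-down partner. A coupling is a joint property of all the components present, so two tests can agree simply because they use nearly the same components.

Both of your peptide positions sit within the same six residues, beside the same dye. A variant could pass both tests and be classified as dependent on the flanking domains, although that dependence disappears with more of the channel's tail. Strong distal couplings can behave just this way, even when extension hardly changes affinity. The cause is unsettled and the generality unknown, so I can't predict which variants, if any, would be affected.

Add a peptide of about fifteen native residues before classifying anything. With only eight variants, I would repeat every cycle in both proteins, including those with couplings near zero. Inspect the traces, since a short labeled peptide may show two conformations where a longer one gives a single phase. Pair koff and kon from the same conformation, and record which you used. Then calculate full-length minus isolated coupling for each peptide, distrusting gaps below about 0.2–0.3 kcal/mol. Classify a variant as dependent on the flanking domains when the gap persists, and as ligand-specific when it appears at only one length.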